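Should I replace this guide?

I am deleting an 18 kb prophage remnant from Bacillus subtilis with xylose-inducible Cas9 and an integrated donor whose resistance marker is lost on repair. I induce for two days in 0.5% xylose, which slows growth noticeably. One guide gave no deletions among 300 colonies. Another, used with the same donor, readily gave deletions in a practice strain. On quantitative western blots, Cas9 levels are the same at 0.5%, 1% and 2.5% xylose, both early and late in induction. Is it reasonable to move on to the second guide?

The usual approach is to induce for a long time at a dose that permits growth and discard guides that yield nothing. Its flaw is that this dose may supply too little Cas9 for a weaker guide. When Cas9 toxicity forces you to keep the promoter partly off, cells can often survive several times the growth-arresting dose for one generation and recover on inducer-free plates. Such a pulse can rescue a guide that looked inactive.

That depends on more inducer making more Cas9, however, and your blots show that five times the xylose makes no more. Your promoter is already saturated, so a pulse has nothing to add. Go ahead and change guides.

1. Put the second guide into your working strain, after checking that its target and PAM are present there and absent from the intended repair product. Keep the donor, since you know it supports repair.
2. Grow the strain with selection and without xylose.
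3. Wash the cells and induce in 0.5% xylose for your usual two days. Leave out the antibiotic for the donor marker, because it would kill the cells you want. Carry an uninduced culture alongside.
4. Plate dilutions without xylose, then patch colonies with and without that antibiotic.
5. Screen about 3/p colonies for a 95% chance of finding a deletion that occurs at frequency p. If you plan for 5%, that means about 60 colonies.
6. Test sensitive colonies by PCR with primers outside the homology arms, and sequence the product. Marker loss alone does not prove a deletion.

In your notebook, record the first guide as below about 1% under these conditions, since zero among n colonies gives an upper bound of about 3/n. It may work occasionally, but with induction at its maximum and a better guide available, there is little reason to keep screening it.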